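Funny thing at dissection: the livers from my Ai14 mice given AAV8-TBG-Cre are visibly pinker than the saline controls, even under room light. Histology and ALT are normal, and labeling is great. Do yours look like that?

I don't have mice of my own to compare, but that is expected, and you are almost certainly seeing the tdTomato itself. Ai14 expresses it strongly from the CAG promoter, and AAV8-TBG-Cre can recombine nearly every hepatocyte, so there is enough protein to tint the liver under room light. With normal histology and ALT, there is nothing to fix.

That much signal can bleed into neighboring channels, so keep exposures short and include a tdTomato-only control for staining or flow. The color also gives away the group at dissection, so have someone else code the samples if you are scoring blind.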